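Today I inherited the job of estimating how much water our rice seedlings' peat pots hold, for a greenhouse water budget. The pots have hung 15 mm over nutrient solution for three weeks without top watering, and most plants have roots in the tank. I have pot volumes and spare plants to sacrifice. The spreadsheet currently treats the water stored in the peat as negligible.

I cannot assume that. Just three roots stuck together can act as a wick, taking previously dry peat above 70% water by volume. That figure is untested in rice, so I will measure.

Looking underneath without lifting anything, I will count pots with wet bundles, separate roots in solution, and no connection. I will weigh, oven-dry and reweigh some of each. Percent water is 100 × grams lost / cubic centimetres of pot. For the budget, I will multiply each class's mean grams lost by its pot count and add the totals.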